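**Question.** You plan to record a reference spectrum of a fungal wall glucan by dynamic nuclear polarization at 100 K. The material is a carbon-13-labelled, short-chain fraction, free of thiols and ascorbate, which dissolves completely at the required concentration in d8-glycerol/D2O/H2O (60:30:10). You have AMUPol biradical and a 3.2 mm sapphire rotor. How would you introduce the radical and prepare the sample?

**Model answer.** Biological samples raise fears of radical reduction, but this one lacks the usual reductants.

Its origin in a wall also raises the question of access, since an agent shut out of a compact structure cannot act on the contents. Antibodies, for instance, miss cells inside nematode larvae whose cuticle has been too lightly digested. Likewise, intact mycelium can give no enhancement when mixed with radical, probably through poor penetration, and needs 10–15 minutes of grinding in the solution.

Exclusion, however, requires an assembled structure with an inside. This glucan dissolves completely, so each chain is surrounded by the solvent carrying the radical, and grinding would have nothing to open.

Ordinary mixing is therefore right. I would dissolve the glucan in the glycerol and water mixture with fresh 10 mM AMUPol, transfer it to the rotor and cool it. I would then measure the usual microwave on/off ratio and acquire the spectrum.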